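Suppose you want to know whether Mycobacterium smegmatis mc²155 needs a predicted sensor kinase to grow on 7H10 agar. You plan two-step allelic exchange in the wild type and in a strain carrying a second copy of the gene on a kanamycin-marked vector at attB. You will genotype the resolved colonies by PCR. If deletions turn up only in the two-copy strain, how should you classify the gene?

Classification must wait until you have tried taking the second copy away. A mutant that is hard to isolate may be quite able to grow. In this organism, a pdtaS deletion made in a merodiploid survives removal of the extra copy and grows almost normally in standard medium.

First confirm that your deleted strain has its only intact kinase gene at attB. Transform it with an empty, hygromycin-marked attB vector and, separately, with an equal amount of that vector carrying the gene. The second transformation shows how readily replacement occurs when function is preserved.

Plate on hygromycin alone, since kanamycin would select for keeping the old copy, and allow time for slow growers. Screen for kanamycin sensitivity, then establish by PCR and Southern blot that candidate nulls lack any intact copy.

Now compare verified swaps per microgram of DNA. If neither vector swaps in, troubleshoot or try regulated depletion. If nulls are very rare, sequence them for suppressors. Swaps with only the gene-carrying vector support essentiality, whereas similar yields mean you should classify the kinase as dispensable on 7H10.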